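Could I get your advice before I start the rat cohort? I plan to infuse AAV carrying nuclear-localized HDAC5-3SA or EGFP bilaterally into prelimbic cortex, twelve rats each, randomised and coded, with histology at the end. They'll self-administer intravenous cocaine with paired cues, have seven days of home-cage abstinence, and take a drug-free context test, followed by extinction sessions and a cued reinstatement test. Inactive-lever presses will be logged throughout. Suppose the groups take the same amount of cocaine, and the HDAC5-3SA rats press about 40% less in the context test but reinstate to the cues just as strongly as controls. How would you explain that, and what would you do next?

My first reading is that nuclear HDAC5 in prelimbic cortex weakens context-driven cocaine seeking while sparing seeking triggered by discrete cues. Equal intake argues against a difference in drug exposure, and normal reinstatement shows that the rats can still press vigorously.

What gives me pause is that extinction comes between the tests and recruits other circuitry, including infralimbic cortex. Could that hide a cue effect? It would be a serious worry if reinstatement bypassed your target, but cued reinstatement after extinction depends strongly on prelimbic output to the accumbens core. Both groups get the same training, ordinary lever extinction leaves the withheld cues effective, and AAV expression should persist throughout. So the test gives a prelimbic effect a fair chance to appear.

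Next I would confirm placement, compare inactive presses and extinction curves, and run a sucrose cohort to see whether the effect is specific to cocaine. I would stay with the first reading: HDAC5-3SA reduces context-associated seeking and leaves cued reinstatement intact.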